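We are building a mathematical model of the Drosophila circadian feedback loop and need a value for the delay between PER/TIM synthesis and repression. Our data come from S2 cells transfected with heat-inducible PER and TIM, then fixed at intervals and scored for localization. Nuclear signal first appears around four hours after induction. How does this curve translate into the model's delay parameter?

Nuclear signal requires synthesis, regulatory steps, and transport by importin α1, which binds TIM as TIM carries PER. Roughly, then:

Observed lag = synthesis time + regulatory wait + transport time.

Scarce importin inflates the last term, apparently differently between sublines, yet importin does not seem to limit period in flies. Therefore, repeat the time course with co-transfected full-length importin α1 alongside empty vector. Any shortening means import capacity contributed to your four hours. The remainder may include real timing, but confirm it in pacemaker neurons before fixing the parameter.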